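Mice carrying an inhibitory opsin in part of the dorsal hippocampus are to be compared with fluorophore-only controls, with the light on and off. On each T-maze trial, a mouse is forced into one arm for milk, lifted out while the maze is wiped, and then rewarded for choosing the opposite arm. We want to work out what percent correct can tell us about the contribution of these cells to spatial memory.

A correct choice arises when any remembered cue distinguishes the visited arm: landmarks, direction, or the arm's own features. As a toy model, let s be the probability that spatial memory succeeds and m the independent probability that memory for arm features does. With guessing otherwise,

accuracy = 1 − (1 − s)(1 − m)/2.

Lowering s by d therefore costs only d(1 − m)/2. When m is high, inhibition barely shows. Wiping cannot make m zero, because appearance and texture survive it.

To make arm features useless, move them unpredictably while preserving the route. Use a symmetrical cross maze with north blocked. Between sample and choice, rotate it 90° or 180° in either direction, block the new north arm, start from south again, and reward the room location opposite the sample. Vary the angle, since constant half-turns reward re-entering the same physical arm.

After standard training, give at least four light-off rotation sessions. Test opsin-by-light in both versions at matched delays, then the three-way interaction with version. The supporting evidence is limited and comes from rats, so confirm that control mice stay well above chance.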